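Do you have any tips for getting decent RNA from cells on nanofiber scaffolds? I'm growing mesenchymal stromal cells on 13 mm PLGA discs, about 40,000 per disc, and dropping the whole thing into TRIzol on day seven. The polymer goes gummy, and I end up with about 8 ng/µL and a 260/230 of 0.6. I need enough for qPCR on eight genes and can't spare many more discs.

Lyse the cells off the disc and keep the PLGA out of the extraction. TRIzol and chloroform attack the polymer, which spoils the separation. I'd switch to a micro-scale silica column kit.

- Rinse once with PBS and move the disc to a clean well.
- Add 350 µL of phenol-free guanidine lysis buffer with reducing agent, pipette over the surface for two minutes, and collect the lysate, leaving the disc behind.
- Vortex, add ethanol as directed and load. Include on-column DNase, an extra wash and a dry spin.
- Elute in about 14 µL. Roughly 100 to 400 ng is a reasonable expectation.

If you must use TRIzol, remove the disc within a minute, precipitate with 10 µg of glycogen and wash twice with 75% ethanol.

Your existing RNA may still be usable. At 8 ng/µL, absorbance is unreliable and traces of guanidine or phenol wreck the 260/230, so measure it by fluorescence. Reverse transcribing 50 to 100 ng usually covers eight moderately expressed genes in triplicate. Run a reference gene on two cDNA dilutions fivefold apart: a gap near 2.3 cycles argues against qPCR inhibition.

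If yields stay low, extract 40,000 pelleted cells alongside. A good yield there points to poor attachment or incomplete lysis on the discs. For scarce transcripts, preamplify the cDNA before sacrificing more discs.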